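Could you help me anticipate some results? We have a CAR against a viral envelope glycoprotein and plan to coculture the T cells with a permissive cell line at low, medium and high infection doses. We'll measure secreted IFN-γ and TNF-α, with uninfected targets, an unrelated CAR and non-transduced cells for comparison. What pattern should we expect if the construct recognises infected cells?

Add wells in which the T cells meet virus without any targets, and plan a separate test of infected-cell killing. A working CAR should give cytokines that rise with infection dose over quiet controls, but a CAR responding to free particles could give the same picture.

Mouse T cells with the M11 CAR against murine cytomegalovirus glycoprotein B do respond to purified virions in vitro, making more IFN-γ and TNF-α as the dose increases. Your antigen is on the envelope, so this is a risk to check for your construct. Your present controls would stay negative with either trigger.

First, seed 50,000 T cells per well and incubate them for 24 hours in medium or with purified virions at multiplicities of infection from 0.5 to 8. Include all three T cell populations, and stimulate each with 1 μg/mL anti-CD3 and anti-CD28 as a positive control. If only your specific CAR responds to virions, cell-free antigen is enough to activate it.

Second, find out whether your cultures shed a stimulating amount. Harvest cell-free medium from infected and uninfected targets over a period matching the coculture, and incubate T cells in each. A negative here still allows activation by particles concentrated around infected cells.

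Third, build the case for cell recognition. Confirm by staining that the glycoprotein reaches the infected cell's surface, and check that the CAR responds to targets expressing it without virus. Then measure specific lysis of infected cells, the only one of these three tests that pits the CAR against them. If you have a luciferase reporter virus, enzyme release after six hours is one option, although an active CAR can score negative in it. A response to virions is no reason to skip this work, because a CAR can recognise both particles and cells.

If virions activate your CAR, or until you have tested them, describe the cytokines as a response to infected cells, free virus or both. State that it recognises infected cells once surface staining and specific lysis support it.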